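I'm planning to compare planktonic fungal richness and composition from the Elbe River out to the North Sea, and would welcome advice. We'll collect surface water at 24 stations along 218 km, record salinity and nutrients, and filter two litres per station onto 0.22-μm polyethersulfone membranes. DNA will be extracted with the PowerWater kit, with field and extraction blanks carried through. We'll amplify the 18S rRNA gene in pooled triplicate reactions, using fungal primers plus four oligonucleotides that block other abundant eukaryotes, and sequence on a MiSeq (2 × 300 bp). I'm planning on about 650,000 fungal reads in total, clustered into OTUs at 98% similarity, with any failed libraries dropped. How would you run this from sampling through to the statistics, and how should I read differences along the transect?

I start with what the reads measure, which is the relative abundance of amplifiable 18S copies. Dormant spores, dead cells and soil fungi washed downstream all contribute, so even without active planktonic fungi I could see richness fall seaward through dilution. That limits claims about activity, but the question of which fungi are present remains answerable. Aquatic groups such as chytrids peaking at particular stations, or distinct marine taxa appearing, would argue against simple dilution.

Could depth create the pattern? The total works out at about 27,000 fungal reads per station. For a conserved marker clustered at 98%, I would roughly expect tens to hundreds of OTUs per sample, and a taxon at 0.1% would yield about 27 reads. Depth would become troublesome if libraries fell to around a thousand or two, perhaps where algal DNA escapes blocking. I expect most to be adequate, and rarefaction curves will identify exceptions.

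I would sample at a consistent depth and tidal phase, recording temperature, turbidity and chlorophyll too. I would filter promptly, use additional membranes where turbid water clogs them, and freeze them immediately. After extraction and sequencing, I would trim primers, merge pairs, remove chimeras, cluster, classify against SILVA, and remove non-fungal OTUs and contaminants identified from the blanks. I would also check that failed libraries are not concentrated in one salinity zone.

The plan is sound as it stands. I would compare richness and Shannon diversity at equal depth or coverage, then use Bray–Curtis ordination and distance-based redundancy analysis against salinity and nutrients, allowing for spatial autocorrelation. I expect clear turnover between freshwater, brackish and marine stations, probably with higher richness upstream. I would read that as a real difference in the fungal assemblages present, associated with the estuarine gradient, without attributing it to salinity alone, since nutrients and distance change alongside it.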